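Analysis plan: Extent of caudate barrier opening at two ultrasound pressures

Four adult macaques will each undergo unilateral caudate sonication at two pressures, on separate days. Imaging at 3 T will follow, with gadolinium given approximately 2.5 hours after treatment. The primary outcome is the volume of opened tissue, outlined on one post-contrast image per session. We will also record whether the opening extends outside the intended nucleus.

**Primary image.** Outlines will be drawn on T1-SPACE, a T1-weighted 3D turbo spin echo with variable flip angles. This choice matters most because leakage may be weak while the blood still carries contrast. MPRAGE could conceal enhancing gray matter and shrink the outline. FLASH would even out the background but could enlarge the outline with bright vessels. SPACE addresses both problems by also attenuating flowing blood.

**Acquisition.** MPRAGE and any susceptibility scans will precede injection. SPACE will use TR 700 ms, TE approximately 6.4 ms, 0.5 mm isotropic voxels and a transverse 128 × 128 × 96 mm field of view. Echo train, bandwidth and flip angles will follow the manufacturer's T1 preset. Blurring during piloting will prompt a shorter train, and excess noise will prompt more averages. The dose will be 0.1 mmol/kg. Repeated pilot acquisitions will determine the post-injection delay, and all timing will then be locked.

**Outlining.** Each image will be registered to its MPRAGE. The reader will confirm dark large vessels, then trace enhancement throughout the beam path, including detached patches and the putamen. Candidates will be compared with the mirrored region and examined in three planes to exclude slow veins and choroid plexus. Volume will equal the native voxel count multiplied by 0.125 mm³.

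**Verification and limits.** Support for this sequence is limited and qualitative, and laboratories do not all find an advantage. Initial sessions will therefore include a post-contrast gradient echo, with the order alternated. For each sequence, we will calculate contrast-to-noise as the target mean minus the mirrored mean, all divided by the noise standard deviation. We will not infer permeability or gadolinium concentration, which require dynamic imaging or T1 mapping.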